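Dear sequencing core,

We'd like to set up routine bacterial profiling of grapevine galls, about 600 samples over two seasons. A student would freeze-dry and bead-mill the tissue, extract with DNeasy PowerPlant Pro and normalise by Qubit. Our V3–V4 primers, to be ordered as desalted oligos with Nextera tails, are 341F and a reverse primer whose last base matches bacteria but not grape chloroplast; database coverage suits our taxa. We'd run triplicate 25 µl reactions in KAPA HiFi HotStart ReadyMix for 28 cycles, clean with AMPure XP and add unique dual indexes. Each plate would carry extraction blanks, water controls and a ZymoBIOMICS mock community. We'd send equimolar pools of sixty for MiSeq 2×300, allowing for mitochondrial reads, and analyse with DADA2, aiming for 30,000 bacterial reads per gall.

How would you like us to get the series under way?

Most DNA from a gall will be grape, so I start with what keeps chloroplast sequence out of these libraries. Everything depends on one mismatch at the reverse primer's 3′ end. That kind of discrimination works with Taq, which extends a mismatched end poorly and cannot remove it. KAPA HiFi has a strong 3′ to 5′ proofreading exonuclease, and ordinary desalted oligos have no protection against it. The enzyme can clip off the discriminating base and extend the shortened primer along the chloroplast template, although results differ between labs on how far this restores chloroplast amplification.

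Would that matter in practice? Plastid genomes are present in many copies per cell, even in tissue that is not green, and could greatly outnumber bacterial templates. As a rough estimate, fifteen million usable read pairs across sixty libraries gives 250,000 each, so you need about twelve percent to be bacterial. With chloroplast added to the mitochondrial reads you expect, many galls could fall well short. Filtering after DADA2 would not recover that depth.

Your controls would give no warning, because neither the blanks nor the mock community contains chloroplast. The plastid product is also too similar in length for AMPure to separate, so the libraries would look healthy until sequenced.

Other concerns seem smaller to me. Grape polyphenols can inhibit PCR, but your extraction kit is designed to remove them. You have checked primer coverage, 2×300 reads give adequate overlap for V3–V4, and the blanks and unique dual indexes address contamination and misassignment.

I would make two changes before starting the series. First, order the reverse primer with phosphorothioate bonds at its last three or so 3′ linkages, so that the selective base resists removal. Second, sequence a handful of representative galls and the mock with protected and unprotected primers, and proceed once the protected version supports your bacterial read target. I am quite confident that the present combination risks heavy chloroplast carryover, and moderately confident that protection will suppress it enough, since a single mismatch can still leak.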